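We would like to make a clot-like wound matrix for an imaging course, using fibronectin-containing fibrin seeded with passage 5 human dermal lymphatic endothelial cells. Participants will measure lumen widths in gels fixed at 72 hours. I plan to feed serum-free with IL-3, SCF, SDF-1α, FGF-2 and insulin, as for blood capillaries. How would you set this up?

Lumen widths come from cross-sections of cells enclosing an open space. On your five factors alone, lymphatic cells mainly produce cords that appear to fragment, leaving little to measure.

Starting with the first feed, also supply forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). This yields hollow, branching networks in two to three days, including in your matrix. Because you are using fibrin, add aprotinin and extra glucose to the medium. Refresh everything at 48 hours, fix at 72, and give the class CD31-stained gels for confocal imaging.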